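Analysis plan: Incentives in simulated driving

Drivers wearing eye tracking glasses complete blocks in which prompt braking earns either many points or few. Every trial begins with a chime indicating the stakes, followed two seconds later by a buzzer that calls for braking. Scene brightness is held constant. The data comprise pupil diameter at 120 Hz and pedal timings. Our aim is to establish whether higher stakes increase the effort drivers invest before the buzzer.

The primary outcome will be dilation rate, defined as the least-squares slope of cleaned diameter on time from −0.7 to +0.3 seconds around the buzzer. We will estimate it from each driver's average trace at each stake and apply a paired test.

Mean diameter relative to the pre-chime period will be secondary. It can miss an incentive effect because late mobilisation and a slow pupil leave little accumulated difference by the buzzer.

Since support for this interval is limited, we will inspect linearity and report whether moving either boundary by 100 ms reverses the contrast.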